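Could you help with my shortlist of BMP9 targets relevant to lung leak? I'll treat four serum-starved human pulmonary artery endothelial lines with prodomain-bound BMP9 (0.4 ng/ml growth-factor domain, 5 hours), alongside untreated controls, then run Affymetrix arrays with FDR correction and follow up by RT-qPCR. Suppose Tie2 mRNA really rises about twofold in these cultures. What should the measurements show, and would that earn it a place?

Your dose sounds low, but it is roughly 16 pM, and BMP9 activates endothelial ALK1 in that range. Serum starvation reduces background BMP signalling, and five hours allows an early transcriptional response to develop.

The main question is whether four lines are enough to survive FDR correction. Donors can differ considerably in baseline expression, but comparing each line with its own untreated control removes that variation. With a paired, moderated analysis, a consistent doubling of a well-expressed gene such as TEK, which encodes Tie2, has a good chance of passing.

Expect a log2 fold change near 1 on the arrays, perhaps slightly less because arrays compress differences. RT-qPCR should show a normalised Ct about one cycle lower in treated cells.

Tie2 signalling stabilises endothelial junctions and limits vascular leak, so its induction is a plausible way for BMP9 to protect the lung. Yes, that result would earn Tie2 a place on your shortlist, with protein and permeability measurements as the next step.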